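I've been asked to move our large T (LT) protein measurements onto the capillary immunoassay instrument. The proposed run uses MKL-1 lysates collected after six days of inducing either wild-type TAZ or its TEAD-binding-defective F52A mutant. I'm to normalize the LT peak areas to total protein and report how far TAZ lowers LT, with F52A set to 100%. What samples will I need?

F52A can't be my 100%. Inducing it raises LT protein in MKL-1, while wild type lowers it, so their ratio exaggerates the drop however precisely I measure the peaks. I need lysate from cells carrying GFP in the same vector, induced on the same schedule. Then I can divide each construct's normalized LT area by the GFP value. F52A keeps its capillaries because it tests whether the drop requires TEAD binding. I'll set induced GFP to 100% and report two separate percentages.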